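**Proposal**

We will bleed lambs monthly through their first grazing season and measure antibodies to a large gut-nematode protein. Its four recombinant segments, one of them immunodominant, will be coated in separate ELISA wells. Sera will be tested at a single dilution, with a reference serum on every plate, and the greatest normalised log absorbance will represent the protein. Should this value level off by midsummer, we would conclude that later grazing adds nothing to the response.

**Review**

The inference rests on a plateau in the best of four unequal measurements. Taking the best of a set makes the whole appear finished as soon as its front-runner is finished, even when the slower members have far to go.

The immunodominant segment is your likely front-runner. Antibody to it may peak early, or at one dilution its wells may simply run out of range. Responses to the other segments could go on developing into autumn, and you would have placed the end of the response months too soon. I know of this problem only from limited work on bacterial arrays, so in lambs it is a possibility to exclude.

Please add a test of whether the segments rise and fall together. Showing that the top segment never changes would be insufficient, since that is just what masking produces. For every lamb, correlate each pair of segments across bleeds, then average over pairs and animals. Plot all four against month, and compare raw absorbances with the assay's working range. If the dominant segment flattens while others advance, represent the protein by the mean of the four log values throughout the season. Leave the dominant segment in that mean, because consistent brightness is no evidence of an artefact.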